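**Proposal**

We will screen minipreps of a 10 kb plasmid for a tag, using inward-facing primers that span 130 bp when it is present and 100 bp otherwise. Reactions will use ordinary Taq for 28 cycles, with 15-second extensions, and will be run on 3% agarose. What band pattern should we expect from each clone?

**Review**

The usual worry is resolving a 30 bp difference, but 3% agarose does that comfortably.

Closely spaced facing primers on a circle also define a second product, provided that the polymerase can travel right round. With PrimeSTAR GXL and 2-minute extensions, an 8-11 kb plasmid really does yield the whole circle plus the overlap, with both primer sites copied internally. For unknown reasons, the short product fails to swamp it.

Your enzyme, however, adds roughly a kilobase per minute and has 15 seconds, so it cannot complete 10 kb in a cycle. Expect one amplicon, of 130 bp for tagged clones and 100 bp for untagged ones. Run the screen as written, with a small-fragment ladder and a no-template control.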